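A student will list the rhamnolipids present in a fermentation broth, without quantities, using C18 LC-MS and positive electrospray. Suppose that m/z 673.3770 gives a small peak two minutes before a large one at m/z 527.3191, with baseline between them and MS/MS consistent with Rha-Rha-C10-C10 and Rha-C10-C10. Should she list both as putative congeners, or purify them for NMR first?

Model answer: Unequal ionisation efficiency would distort a ratio, but she is reporting no quantities.

A minor relative of an abundant compound invites caution, because reactive procedures can generate relatives of their own. Prolonged maleimide labelling, for example, puts dye on a protein's amines and yields an unintended probe. Electrospray can likewise make di-rhamnolipid ions from mono-rhamnolipids, probably by rhamnose transfer, so a weak, exactly coeluting heavier ion cannot be assumed to be a parent.

The source, however, acts after the column, and anything it makes must share the retention time of its precursor. These ions have separate peaks, with the di-rhamnolipid first, as expected of a genuine pair on C18. They were therefore different compounds before ionisation. She should list both as putative congeners, with their retention times and spectra, and needs no purification to do so.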